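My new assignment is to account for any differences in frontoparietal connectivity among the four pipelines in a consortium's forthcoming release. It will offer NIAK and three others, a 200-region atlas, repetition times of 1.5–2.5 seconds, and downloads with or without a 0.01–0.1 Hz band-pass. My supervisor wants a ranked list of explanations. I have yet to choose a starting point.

I won't have run any of this myself, so the descriptions are claims about the files. If one is false, I'll assign the effect of a skipped operation to some innocent, well-documented setting.

The band-pass is a claim that I can test. In ABIDE, NIAK's "filtered" series are just its unfiltered series, while the other three pipelines are properly filtered. The cause is unknown, and it doesn't follow that NIAK always skips the step. For this release I have only a suspicion, and I should check all four.

First I'll get both variants for the same subjects, and look for maximum absolute differences of zero. Then I'll examine spectra above 0.1 Hz, using each site's own repetition time. If the filters match, I can go straight to varying the documented steps singly. If they don't, I'll filter all the unfiltered series identically and recompute the within-subject gaps in z. The mismatch and its measured contribution will head my list, with everything else marked untested.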